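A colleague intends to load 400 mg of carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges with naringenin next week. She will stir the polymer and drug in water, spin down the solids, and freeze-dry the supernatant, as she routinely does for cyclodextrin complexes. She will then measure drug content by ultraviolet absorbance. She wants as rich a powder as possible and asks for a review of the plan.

The loading step should change. Although water favours cyclodextrin binding, her procedure will leave this network with about a tenth of the naringenin that ethanol soaking and filtration provide. With ethanol she can expect drug amounting to roughly a fifth of the carrier's mass. She should dissolve 800 mg of naringenin in 80 mL of absolute ethanol, add her 400 mg of polymer, and stir for 48 hours in darkness. She should then filter, dry the retained solid at 25 °C for 72 hours, and take that powder to the assay.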